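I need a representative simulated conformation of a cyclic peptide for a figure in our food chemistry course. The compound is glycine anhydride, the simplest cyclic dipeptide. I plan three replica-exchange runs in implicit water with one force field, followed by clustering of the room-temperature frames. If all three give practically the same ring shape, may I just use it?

Yes, use the shape your three runs give. Agreement between repeats is deceptive in cyclic peptides of roughly 7–10 residues, where coupled backbone torsions can hold every run in the same wrong fold. Yours has two residues. Its small ring only flexes through shallow puckers that interconvert rapidly, so there is no competing fold for either a barrier or the solvent model to hold it in. Remove the equilibration period, cluster the room-temperature frames, and draw the central member of the main cluster.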